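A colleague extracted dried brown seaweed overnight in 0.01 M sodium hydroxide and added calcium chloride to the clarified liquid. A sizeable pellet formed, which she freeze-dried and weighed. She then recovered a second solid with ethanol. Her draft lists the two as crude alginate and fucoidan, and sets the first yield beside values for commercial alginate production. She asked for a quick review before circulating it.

**Review:** The comparison should come out until the pellet has been identified. Weighing suits purified alginate of verified composition. Alkali this dilute frees fucoidan but little alginate, and calcium is unselective, so fucose may outweigh mannuronic acid in the pellet. Even "crude alginate" could be the wrong name, and the yield could be several times too high, conceivably tenfold. Support for any particular factor is slight, so she needs her own assay.

She should wash both precipitates, dry them and weigh them again. Portions, along with a known alginate, then need an hour in 72% sulfuric acid at 30 °C and an hour in 4% at 121 °C. Anion-exchange chromatography will give the uronic acids, fucose and glucose, while ashing will reveal minerals.

Alginate content is 0.907 times the sum of the mannuronic and guluronic acid mass fractions, corrected for recovery. Her washed-solids yield must be multiplied by this content.

The "fucoidan" deserves equal scrutiny, as it may contain substantial alginate that remained soluble. Both names should follow the sugars she finds.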